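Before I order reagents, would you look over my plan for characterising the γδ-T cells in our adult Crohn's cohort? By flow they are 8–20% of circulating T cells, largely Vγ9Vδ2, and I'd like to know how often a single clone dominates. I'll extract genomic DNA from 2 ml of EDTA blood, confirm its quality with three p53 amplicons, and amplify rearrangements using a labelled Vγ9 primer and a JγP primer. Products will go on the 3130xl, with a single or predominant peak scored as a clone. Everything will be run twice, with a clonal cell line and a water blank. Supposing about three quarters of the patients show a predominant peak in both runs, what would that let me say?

The 3130xl reports length, so could many different clones share that peak? With these primers, they easily could. Adult Vγ9–JγP junctions cluster tightly in length, and many independent cells carry the same canonical sequence, so healthy polyclonal blood often gives a predominant peak too. Duplicates would reproduce it, and neither the cell line nor water would expose it. Even γ-chain sequencing could mislead you.

I'd add age-matched healthy donors and sequence the much more diverse Vδ2 junctions, defining dominance by clonotype frequency. As planned, you could say that three quarters of patients have a predominant Vγ9–JγP length, which may be entirely normal, but not that a single clone dominates.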